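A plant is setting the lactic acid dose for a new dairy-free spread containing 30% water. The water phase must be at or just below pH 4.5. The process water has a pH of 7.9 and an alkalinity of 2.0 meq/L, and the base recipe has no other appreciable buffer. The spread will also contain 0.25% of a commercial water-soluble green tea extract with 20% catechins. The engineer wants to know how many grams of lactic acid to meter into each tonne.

Water-phase pH results from the balance between the water's alkalinity and all the acids added, including any in the undeclared part of an extract. Catechins, with pKa values near 8, release almost no protons at pH 4.5. Counting only them assigns the powder no acidity, although it may have been acidified to keep them stable.

The dose follows from that balance.

1. The powder dissolves in the water, so its concentration is 2.5 g/kg divided by 0.30, or about 8.3 g/L.

2. Alkalinity, A, is the acid needed to bring the water to about pH 4.5. Here A is 2.0 meq/L.

3. Let B be the acid that the whole powder supplies at that pH. Check the specification for acidulants, carriers and solution pH, then dissolve 8.3 g/L in distilled water and titrate to 4.5. B is the base used, in meq/L. If the solution starts above 4.5, titrate with acid and count B as negative.

4. These contributions approximately add, leaving a requirement of A − B. If B exceeds A, the extract alone takes the water below 4.5.

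5. Lactic acid is about 80% dissociated at pH 4.5, so each milliequivalent requires about 0.11 g. With 300 L of water per tonne, the dose is about 33 × (A − B) grams of pure acid, or zero if that is negative.

Assuming B is zero gives 66 g per tonne. Yet a blend of this kind can reach the low 4s unaided, so the right dose may well be none, and extra acid could push the pH below 4.

That expectation rests on one product, with acidification inferred. Measure your lot in process water before setting the pump. Then melt finished spread at 80 °C and read its separated water at room temperature beside an extract-free control.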